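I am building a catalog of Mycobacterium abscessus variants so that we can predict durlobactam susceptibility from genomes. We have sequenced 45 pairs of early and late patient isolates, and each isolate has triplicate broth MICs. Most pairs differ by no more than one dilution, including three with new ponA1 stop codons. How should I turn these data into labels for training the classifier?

Most people would label every pair with less than a fourfold broth rise as unchanged and start fitting. That could teach your classifier that resistance mutations are harmless. PonA1 loss can increase the durlobactam MIC over sixteenfold on agar with at most a doubling in broth, and triplicates cannot recover an effect that the format hides.

Generate the labels by agar dilution instead. Start with the three stop-codon pairs, but cover all 45, since resistance with intact ponA1 can be hidden too.

Use 7H10 with doubling concentrations from 1 to at least 128 mg/L and drug-free controls. Apply 15 µL at OD600 0.05, keeping each pair alongside a susceptible reference. After five days at 37 °C, record the lowest concentration with no visible growth. Label a pair "reduced susceptibility" when late MIC divided by early MIC reaches four in independent runs. Leave broth-only pairs unlabeled.

The effect is established in just one laboratory background, so compare both formats across your lineages. Describe the model as predicting agar MIC shifts, because their clinical meaning remains unknown.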